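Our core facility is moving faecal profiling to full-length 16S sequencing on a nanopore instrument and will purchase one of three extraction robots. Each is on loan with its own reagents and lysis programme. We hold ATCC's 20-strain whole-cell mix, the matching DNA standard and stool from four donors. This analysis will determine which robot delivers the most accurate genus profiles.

A quick ranking by distance from the ATCC label could favour a robot that merely recovers Bacillus badly. That cell product can yield around five times its nominal Bacillus share with otherwise reliable extraction, and longer reads cannot repair a skew already in the extract. The figure rests on limited V4 evidence, so we will check it on our platform.

We will add Zymo's whole-cell mock and process both products in duplicate on each robot, alongside blanks and separate aliquots from every donor. The DNA standard will reveal errors downstream of extraction. For each genus, we will compare observed shares with normalised products of cell fraction and 16S copy number, using ratios and Bray-Curtis dissimilarity.

A mock that all robots distort severely and similarly, while recovering the other within about threefold, will be reported but will influence neither rankings nor lysis settings. A robot that alone fails both will be suspect, and universal failure will prompt a review of shared steps. The purchase will rest on interpretable mock results, clean blanks and practicality, provided donors differ far more than robots do.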